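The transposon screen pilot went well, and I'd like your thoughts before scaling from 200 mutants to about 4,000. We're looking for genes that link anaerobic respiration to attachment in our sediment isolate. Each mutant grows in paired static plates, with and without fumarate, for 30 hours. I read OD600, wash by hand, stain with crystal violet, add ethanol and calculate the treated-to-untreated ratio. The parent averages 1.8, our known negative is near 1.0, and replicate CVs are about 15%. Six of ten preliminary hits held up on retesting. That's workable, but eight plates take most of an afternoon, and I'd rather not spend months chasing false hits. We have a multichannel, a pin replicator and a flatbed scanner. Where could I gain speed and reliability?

Your assay is good enough to scale. I'd screen once and save replication for hits.

1. Pin both conditions from fresh 96-well precultures, with four parents, two negatives and two blanks per plate. That makes about 46 pairs.
2. Wash and stain by dunking batches in tubs, then dry them for later reading.
3. Try scanning dried plates to skip elution, validating against your pilot mutants first. Scanners can miss wall rings, in which case elute with 30% acetic acid, which evaporates less than ethanol.
4. Rank log ratios against each plate's median. Flag poor growers and high untreated staining separately, since both distort ratios.
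5. Restreak the lowest 3 to 5% and retest in triplicate, checking anaerobic growth on fumarate to separate respiration defects from attachment defects. Compare the well bottoms before eluting, since a mutant with a heavy waterline ring can give a ratio near 1 even if its bottom film still responds.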